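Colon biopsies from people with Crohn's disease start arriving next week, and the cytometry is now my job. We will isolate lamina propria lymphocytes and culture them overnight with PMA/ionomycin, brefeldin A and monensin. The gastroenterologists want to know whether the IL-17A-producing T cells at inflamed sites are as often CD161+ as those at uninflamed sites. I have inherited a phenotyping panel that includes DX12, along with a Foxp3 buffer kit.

I need to add DX12 after permeabilization, in the same mix as anti-IL-17A. Strongly activated T cells lose much of their surface CD161, apparently by taking it inside. Staining intact cells could therefore make the producers look largely CD161-negative, whereas opening them restores at least some signal.

My order will be viability dye, surface lineage markers, fixation, permeabilization and Fc block. Both antibodies then get 30 minutes at 4°C in permeabilization buffer, and I wash twice in it. At each site, I will divide double-positive T cells by all IL-17A+ T cells, gating with permeabilized fluorescence-minus-one controls. That figure includes both surface and intracellular CD161.

Support for this approach is slim, and I cannot assume digested gut behaves well. I will use spare cells to test CD161 staining before fixation and after permeabilization, with and without stimulation. The resting tubes should roughly agree, and the later stain should bring stimulated frequencies nearer the resting ones. If they stay low, I will check viability and try a shorter culture.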